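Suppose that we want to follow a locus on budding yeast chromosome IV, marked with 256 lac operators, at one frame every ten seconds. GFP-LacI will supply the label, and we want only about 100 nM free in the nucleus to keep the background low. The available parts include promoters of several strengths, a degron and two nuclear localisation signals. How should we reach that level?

A protein's level can be lowered by making less or by destroying it faster, and this protein works by staying attached to something. Wherever destruction can reach bound molecules, it gives them a second way to leave. The apparent dissociation constant becomes (koff + kdeg)/kon, where koff, kdeg and kon are the dissociation, degradation and association rate constants. The slowest leavers suffer most.

LacI releases its operator slowly, so a degron would probably strip the array as well as thin the free pool. At 100 nM, expect spots roughly 15 times dimmer than with stable protein, although direct interference by the degron may contribute. The background would be right and the locus barely visible.

Equal free concentrations therefore need not give equal occupancy. Lower the background by expressing stable protein from a weak promoter, with GFP at LacI's C-terminus. Image a range of expression levels at identical settings, including unlabelled cells for autofluorescence. Plot background-subtracted spot intensity against the surrounding nuclear intensity, and choose the lowest expression that comes near the plateau.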